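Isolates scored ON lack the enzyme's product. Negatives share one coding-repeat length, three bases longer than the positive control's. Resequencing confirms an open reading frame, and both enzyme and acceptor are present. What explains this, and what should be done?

Most likely, the extra amino acid inactivates the enzyme. Three additional bases preserve the frame, so the isolates score ON and make full-length protein, but the insertion can disturb folding, substrate binding or domain spacing.

The main alternative is that the negatives are related and share another defect, either a substitution elsewhere in the enzyme or a failure to supply its donor substrate.

1. Compare the whole gene and the donor pathway genes with the positive control's. The same repeat length in unrelated negatives strengthens the case for the insertion.

2. Shorten the repeat by three bases in one negative and lengthen it in the positive control, confirming the tracts and comparable protein levels. If product follows length in both directions, the repeat is responsible.

3. If editing is awkward, express both versions, differing only in the repeat, from the same vector in a null strain of the positive background.

4. If both versions work, put the control allele into a negative isolate. Rescue points to another defect in its own allele, while failure points to donor supply or a missing partner.

Meanwhile, score this length as "in frame, product negative", and reserve ON for lengths shown to make product.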